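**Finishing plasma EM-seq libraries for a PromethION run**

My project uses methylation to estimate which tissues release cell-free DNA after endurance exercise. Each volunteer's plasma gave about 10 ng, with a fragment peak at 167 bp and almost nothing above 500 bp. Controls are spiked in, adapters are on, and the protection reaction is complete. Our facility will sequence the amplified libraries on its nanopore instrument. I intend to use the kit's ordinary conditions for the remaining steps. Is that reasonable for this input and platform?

**Best answer:** It is, and your fragment sizes are what settle it.

People making nanopore EM-seq libraries from a few nanograms often have inserts several kilobases long. They get more library by denaturing at 80 °C in roughly two-thirds formamide, probably because fewer strands suffer a heat-induced break somewhere between their adapters. That risk grows with the length of the molecule. Your inserts are around 167 bp, so you have no multi-kilobase templates to preserve, whichever instrument reads them. There is no established advantage to changing the denaturation for such short DNA.

Carry on as planned:

1. Perform the post-protection bead purification at the kit's stated ratio, and transfer 16 µL of eluted DNA to a fresh tube.
2. Mix with 4 µL formamide and denature for 10 minutes at 85 °C. Cool on ice without delay to limit reannealing.
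3. Set up and incubate the APOBEC reaction as directed, then purify if your version calls for it.
4. Amplify with the supplied polymerase, which reads through uracil. Use the suggested cycles for 10 ng. A long-range enzyme is unnecessary.
5. Do the normal final cleanup and inspect a trace. You should see the plasma peak shifted upward by the length of the adapters.
6. Tell the facility the product size, so that it uses bead ratios, wash buffer and run settings that retain short fragments. Selection for long molecules would throw your library away.

Before estimating tissue contributions, examine both controls. Cytosines remaining in the unmethylated control indicate incomplete deamination, while loss of signal in the methylated control indicates incomplete protection. Either error can distort the tissue proportions. Collapse PCR duplicates too, so that each original fragment counts once. If the controls pass, go ahead and fit your samples against the reference methylomes.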